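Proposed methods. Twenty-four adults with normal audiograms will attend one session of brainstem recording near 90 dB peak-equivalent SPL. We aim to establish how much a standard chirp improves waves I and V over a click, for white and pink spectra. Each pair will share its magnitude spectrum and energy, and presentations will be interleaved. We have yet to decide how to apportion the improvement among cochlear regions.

Comments. Drift in alertness is a familiar concern, but interleaving spreads it across conditions.

The open step involves dividing up a timing effect among parts whose inputs overlap. A part fed from several sources can change in size when they are staggered, so it cannot be treated as a fixed waveform that merely moves.

The base is such a part, since loud low frequencies also excite it. Shifting click-derived bands would miss its loss and flatter the pink chirp.

Chirps at this level reduce basal output, probably through mistimed on- and off-frequency drive. Expect roughly 40% apical gain with either spectrum, but provisionally a basal loss of about 5% with white and up to a third with pink. Pink therefore benefits less, wave V included.

1. Record clicks and chirps in quiet and in matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz.
2. Subtract successive responses and align each band's waveforms.
3. Integrate absolute amplitude over about 2–5 ms and 5–9 ms.
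4. Compute each band's percentage change, bootstrapping over participants, and check that the pattern explains the broadband result.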